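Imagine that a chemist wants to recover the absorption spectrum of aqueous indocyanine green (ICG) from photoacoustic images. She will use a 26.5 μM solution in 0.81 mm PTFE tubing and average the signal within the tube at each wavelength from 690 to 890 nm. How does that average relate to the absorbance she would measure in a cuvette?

Ideally, background-subtracted signal is S(λ) = kF(λ)A(λ), where k is a sample constant, F is illumination and A is cuvette absorbance. A neighboring copper sulfate tube shares F, so

P(λ) = S(λ) × A_copper(λ) / S_copper(λ)

cancels F and is proportional to A.

ICG in this tubing breaks that proportionality: it forms a ring, with more equal bands lying about 20 nm redder. She should therefore inspect the cross-section and scan nickel sulfate alongside to test the cancellation independently. If nickel's P follows its A while ICG's doesn't, she keeps the calibration and sets aside the dye curve.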